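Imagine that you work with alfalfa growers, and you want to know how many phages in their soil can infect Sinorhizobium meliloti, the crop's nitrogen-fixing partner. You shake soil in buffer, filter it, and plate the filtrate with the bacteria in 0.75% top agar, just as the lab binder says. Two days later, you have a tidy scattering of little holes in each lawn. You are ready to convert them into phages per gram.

Before you do, ask how many holes never grew large enough to see. With a top layer that firm, your answer could be several times too small. We think the gel slows the phages' spread, although that explanation is an inference.

Someone always suggests agarose, since it is cleaner and sets well when dilute. But that firmness probably works against you. Weight for weight in a soft overlay, agarose can shrink plaques to half the width you would get in agar, or less, and cost you some of the count.

So reach for everyday agar, three grams per liter, and pour it over a 1.5% base. Then put the same dilutions into 0.2%, 0.3% and 0.5% agar, with two plates each, three separate times, changing nothing else. You need this check because the advice has a slim evidence base, and soil phages may differ.

What are you looking for? You want the log titer to level off as the gel gets softer. If 0.2% recovers no more than 0.3%, use 0.3% for every field. You have reached your best recovery, even if some phages remain unseen.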